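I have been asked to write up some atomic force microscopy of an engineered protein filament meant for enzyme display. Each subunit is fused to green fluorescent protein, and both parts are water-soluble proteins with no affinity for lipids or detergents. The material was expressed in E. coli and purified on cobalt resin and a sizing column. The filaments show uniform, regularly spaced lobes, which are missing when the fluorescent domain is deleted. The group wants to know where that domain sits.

The standard approach is to equate the lost feature with the deleted domain, and its weakness is that a deletion removes the domain's cargo too. I would worry about that with an amphipathic helix or another lipid-binding surface, which might bring bacterial lipid through the columns and display it as regular clusters. This protein did come from bacteria, but neither part binds lipid or detergent. Nothing would hold such cargo at each repeat, so I can take the deletion at face value and skip the lipid assays.

I will measure lobe spacing along straight stretches and compare it with the repeat expected from the subunit arrangement. Next I will align and average segments from each construct, then subtract the deletion's average from the fusion's to locate the extra height. Green fluorescent protein is a barrel roughly 3 by 4 nm, so I expect lobes a few nanometers tall that look too wide because of the tip. My write-up will assign them to the fluorescent domain and give their height and spacing with uncertainties.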